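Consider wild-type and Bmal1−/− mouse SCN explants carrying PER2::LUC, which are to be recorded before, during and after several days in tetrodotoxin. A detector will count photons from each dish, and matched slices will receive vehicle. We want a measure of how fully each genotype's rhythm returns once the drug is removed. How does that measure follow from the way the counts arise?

Most people would wash once and compare the oscillation afterward with the oscillation before treatment. To see when that is valid, write the counts as

L(t) = B(t) + A(t)s(t) + e(t),

where B is the slowly drifting baseline, A is the rhythm's amplitude, s is its waveform and e is noise. Subtracting a fitted B leaves the oscillation and the noise. Measuring A after washout then tells us about recovery, provided that the measurement window falls after the rhythm restarts.

That condition fails for Bmal1−/− explants after chronic MDL-12,330A or H-89. According to qualitative observation, they usually restart only after a second washout, so an early window confuses delay with loss. Here the drug is tetrodotoxin, after which both genotypes recover immediately. The window following a single washout therefore contains the recovered rhythm, and the usual calculation holds.

1. Record a baseline with slices on membrane inserts at 36 °C, in 1.2 ml of medium containing 0.1 mM luciferin.
2. Add the drug or vehicle during a medium change, and leave the dishes undisturbed during treatment.
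3. Lift each membrane into a new dish of fresh, drug-free medium, and record for as long as the baseline lasted.
4. Fit and subtract B, then locate peaks and troughs individually. The waveform s need not repeat every 24 hours, since untreated mutant intervals average about 18 hours and vary widely.
5. Estimate A in each window as half the mean peak-to-trough difference, and calculate R = A(after)/A(before). This ratio cancels constant differences in brightness between slices.
6. Divide each treated slice's R by the mean R of vehicle slices of the same genotype, which accounts for culture age and handling.

A value near one means that the amplitude has returned to the control level. Wash once, and compare this normalized ratio between the two genotypes.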